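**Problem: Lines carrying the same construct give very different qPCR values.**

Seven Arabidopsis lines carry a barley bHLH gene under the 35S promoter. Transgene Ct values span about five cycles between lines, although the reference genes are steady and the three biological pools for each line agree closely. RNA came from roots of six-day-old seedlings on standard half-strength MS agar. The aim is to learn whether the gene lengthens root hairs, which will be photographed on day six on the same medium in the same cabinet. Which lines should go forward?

**Cause:** Differences like these arise because each transformation event places the construct in different surrounding chromatin, sometimes in several copies or with partial silencing. Five cycles corresponds to roughly thirtyfold, which is an ordinary spread among independent lines.

**Check:** Ask whether the plants will face a treatment that the RNA samples did not. In a tolerance assay, stress can deplete even a 35S-driven transcript and conceal a benefit, so expression must be measured with and without treatment and lines picked on the treated values. Here, both RNA and photographs come from unstressed roots of the same age on the same medium. The existing values are the right basis for selection.

**Action:** Compute ΔCt = Ct(transgene) − mean Ct(references) and sort the line averages from lowest to highest. Advance the first three, adding a weaker line if you want to see whether hair length follows expression. Grow them beside wild type, measure hairs in the same root zone without knowing the genotype, and look for agreement among independent lines.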